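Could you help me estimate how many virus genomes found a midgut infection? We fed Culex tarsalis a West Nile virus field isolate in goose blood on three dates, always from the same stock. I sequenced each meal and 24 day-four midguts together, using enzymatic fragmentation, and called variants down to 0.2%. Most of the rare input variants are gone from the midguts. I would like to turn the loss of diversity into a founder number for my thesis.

Viral RNA taken from blood can carry a batch-specific excess of rare G>U calls, probably because oxidized guanine pairs with adenine during copying. Enzymatic fragmentation cannot undo that damage. False input variants look lost in the midgut, making your founder number too small, so check the meals first.

1. Call each sample separately at matched depth, keeping rare variants.
2. Tabulate all twelve substitution types in genome orientation, separating G>U from C>A. For each X>Y, count calls and divide Y bases at consensus X sites by total depth there.
3. Compare the three meals with each other and the midguts. Scattered, rare G>U enriched only in meals suggests damage.
4. If you find it, use an unaffected meal or sequence the stock. Failing that, exclude G>U in the affected frequency range from meals and midguts alike, flagging those calls as uncertain.
5. Calculate per-site diversity, 1 − Σp² over allele frequencies p, and fit founder numbers with and without G>U.

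The evidence is limited and oxidation is inferred, so skip filtering if your spectra match.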